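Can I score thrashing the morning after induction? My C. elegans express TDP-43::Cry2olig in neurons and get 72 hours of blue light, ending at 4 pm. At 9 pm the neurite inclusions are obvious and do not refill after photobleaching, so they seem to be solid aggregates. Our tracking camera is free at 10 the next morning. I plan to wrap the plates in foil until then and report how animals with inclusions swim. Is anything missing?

**Best answer:** Move the illumination so that it ends at 10 am. Your present schedule leaves eighteen dark hours, after which you should expect mostly nuclear fluorescence and few neurite inclusions. They can show no bleaching recovery at six hours yet dissolve at roughly twelve, because a short recording misses such slow loss.

Reports from different labs are mixed, so time this in your strain. Image separate plates at 0, 1, 6, 12, 16 and 24 hours, as blue imaging light can restart clustering, and include Cry2olig-only worms. Count inclusions in the first 20 micrometers of neurite. At each time, subtract the mean for age-matched unlit worms, then divide by the same difference at lights-off. Score thrashing while that fraction stays near one, and verify any decline by looking for nuclear signal in intact cells.

Meanwhile, start straight after illumination, finish within six hours, and check siblings for inclusions. Compare against dark-reared fusion worms and illuminated Cry2olig-only worms, since both can move abnormally. Your foil-wrapped plates would tell you about recovery.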